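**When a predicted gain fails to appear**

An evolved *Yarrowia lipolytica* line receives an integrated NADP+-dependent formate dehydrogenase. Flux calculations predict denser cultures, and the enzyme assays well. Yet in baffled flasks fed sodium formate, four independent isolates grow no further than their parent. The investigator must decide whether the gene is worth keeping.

The enzyme may raise reactive oxygen species enough to conceal its own benefit. Before discarding it, culture both strains with 10 mg/L butylated hydroxytoluene and with solvent alone. Divide the engineered-to-parent biomass ratio under protection by that ratio in solvent. A value convincingly above one, with the protected engineered strain also beating the protected parent, argues for keeping the gene and strengthening antioxidant defenses. Equal gains indicate ordinary stress relief. Evidence is limited and varies between laboratories, so measure reactive oxygen species in your own cultures too.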